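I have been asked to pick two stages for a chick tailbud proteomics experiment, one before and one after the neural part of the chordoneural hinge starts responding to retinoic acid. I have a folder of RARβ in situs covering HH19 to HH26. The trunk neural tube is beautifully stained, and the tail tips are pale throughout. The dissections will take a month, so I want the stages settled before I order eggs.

My dates depend on whether RARβ can report retinoic acid in the hinge, and trunk staining cannot tell me that. In the late tailbud it stays weak despite active signalling, so I would miss the onset. I will restain for Crabp2, which has DR1/DR2 response elements rather than DR5, expecting it to reach the neural hinge by HH24. I will also culture HH19-22 tailbuds for 24 hours with vehicle or 5 µM RAR and RXR antagonists, developing the stains together. If blockade lowers Crabp2 there, I can choose my stages from it.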